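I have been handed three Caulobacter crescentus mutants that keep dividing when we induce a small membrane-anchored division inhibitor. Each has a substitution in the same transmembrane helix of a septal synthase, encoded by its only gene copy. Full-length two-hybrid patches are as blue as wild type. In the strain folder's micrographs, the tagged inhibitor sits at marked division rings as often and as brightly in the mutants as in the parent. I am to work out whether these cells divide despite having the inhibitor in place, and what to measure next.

The usual approach is to read unchanged colour as retained binding, and its flaw is that a full-length pair can keep signalling after a helix substitution has abolished recruitment in native cells. With only the plates, I would need to image the inhibitor and retest binding using just the segment that localizes it.

But the micrographs already answer that question. The inhibitor reaches the rings normally, and there is no wild-type synthase in these cells to bring it there. Recruitment is intact, so I can accept the usual reading and have no reason to build truncations.

That leaves an overactive synthase or one that tolerates the inhibitor. I will grow the parent and mutants without inducer in the same medium, sample independent cultures at matched density, and compare cell lengths at the same cell cycle stage. I will record growth rates too, since slow growth can alter size. Short cells with normal growth would support activation. Normal lengths would make tolerance my working explanation, because resistance alone does not show hyperactivity.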